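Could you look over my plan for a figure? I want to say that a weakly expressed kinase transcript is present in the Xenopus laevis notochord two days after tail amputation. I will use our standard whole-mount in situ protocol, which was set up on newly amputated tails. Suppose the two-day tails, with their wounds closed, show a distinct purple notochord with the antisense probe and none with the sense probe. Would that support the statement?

The usual approach carries one protocol from fresh cuts through to later stages, and its flaw is that it can leave a healed notochord faint even when a scarce transcript is there. That matters when you want to read weak or missing stain as lost expression. In the case you describe, the healed notochords themselves stain with antisense and stay clear with sense, and your claim is only presence. You need no recutting or extra digestion. Keep your standard protocol, show the two probes side by side, and report the transcript as present at two days.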